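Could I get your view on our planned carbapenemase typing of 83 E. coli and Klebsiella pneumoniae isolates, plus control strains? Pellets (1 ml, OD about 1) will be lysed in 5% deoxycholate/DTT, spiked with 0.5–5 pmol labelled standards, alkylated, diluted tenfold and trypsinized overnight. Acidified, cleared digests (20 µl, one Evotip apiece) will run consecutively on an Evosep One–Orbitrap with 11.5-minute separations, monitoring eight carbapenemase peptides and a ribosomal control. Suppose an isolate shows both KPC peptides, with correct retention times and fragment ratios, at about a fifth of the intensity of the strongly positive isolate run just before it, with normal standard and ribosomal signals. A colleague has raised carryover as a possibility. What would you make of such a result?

I'd call that isolate KPC-positive. Both peptides have the right retention times and fragment ratios, and the standards and ribosomal signal show that the preparation and run worked. Could it be left over from the strong positive? That would take about 20% carryover. Each sample has its own disposable Evotip, which removes much of the usual route, and I'd expect the shared column and lines to pass on roughly a fraction of a percent at most. That could explain a faint trace, but it falls far short of this signal. A fivefold difference between true producers is unremarkable, given variation in plasmid copy number and expression, so report KPC as detected.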